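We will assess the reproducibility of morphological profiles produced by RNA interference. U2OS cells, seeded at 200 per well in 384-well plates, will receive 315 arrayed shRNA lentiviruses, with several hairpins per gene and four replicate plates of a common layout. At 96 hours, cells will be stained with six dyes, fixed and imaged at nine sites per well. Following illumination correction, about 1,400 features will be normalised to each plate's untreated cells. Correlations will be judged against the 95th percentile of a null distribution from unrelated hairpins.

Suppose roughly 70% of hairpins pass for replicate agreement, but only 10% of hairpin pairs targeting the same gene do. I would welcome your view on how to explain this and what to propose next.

Each profile begins with a hairpin that is delivered, transcribed and processed into a guide strand. Some guide cleaves the intended transcript, but the same guide also represses many others through its seed, roughly nucleotides 2–8. The images record the sum of these effects. Replicates share both components, whereas different hairpins against one gene share only the intended one. Strong, sequence-specific off-target effects would therefore give just this gap.

Unequal knockdown or viral dose could contribute. A weak hairpin may leave enough protein at 96 hours to resemble no knockdown, lowering agreement with its partners. Yet most hairpins give a distinctive, repeatable profile, so inactivity alone is a poor explanation. A general infection response would also raise correlations among unrelated hairpins and be largely absorbed into the null.

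The well adds its own signal. Evaporation and growth gradients survive illumination correction and plate-level normalisation, and the common layout lets replicates share them. This could inflate the 70%. To create the whole gap, however, position would have to make most wells distinguishable from unrelated wells on the same plate. Smooth gradients and edge effects are shared by many of those wells and raise the null too, so partial inflation is more plausible. Comparing untreated wells at matching and different positions, and plotting unrelated-hairpin correlations against distance, would size it from the existing data.

The likeliest reading is that the profiles are reproducible but mainly specific to the hairpin, with seed effects outweighing gene effects, since 10% is little above the 5% expected by chance. The next step is to compare same-seed, different-gene pairs with same-gene, different-seed pairs, all in different wells. The former should correlate better. If such pairs are scarce, seed-matched controls should be added in a scrambled layout, and any gene-level claims confirmed by CRISPR perturbation or rescue.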